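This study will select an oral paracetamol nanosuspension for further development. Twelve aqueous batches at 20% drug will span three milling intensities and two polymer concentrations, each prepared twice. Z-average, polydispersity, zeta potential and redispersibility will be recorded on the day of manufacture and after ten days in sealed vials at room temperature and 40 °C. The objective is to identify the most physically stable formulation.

The primary endpoint will be the presence of needles or other grown crystals longer than 2 µm by optical microscopy. Redispersed, undiluted samples will be photographed at 200× and 500× over a fixed number of fields, with slides protected from drying.

The instrument readings will be secondary. Paracetamol dissolves appreciably in water, allowing fine particles to feed sparse large crystals that light scattering can miss. Intensive milling may increase this risk, particularly at 40 °C, so small size will earn no preference by itself. Sizing samples will be diluted in drug-saturated solution filtered at 0.1 µm.

Batches positive at manufacture will be reported as initial failures and omitted from the storage analysis. Batches positive on day ten at either temperature will be rejected regardless of other measurements. Only formulations clear in both preparations will be ranked, and the choice will be confirmed in the final vehicle.

Twelve batches are unlikely to define a reliable size threshold, so outcomes will be tabulated against initial diameter for each condition. No shelf life will be inferred.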